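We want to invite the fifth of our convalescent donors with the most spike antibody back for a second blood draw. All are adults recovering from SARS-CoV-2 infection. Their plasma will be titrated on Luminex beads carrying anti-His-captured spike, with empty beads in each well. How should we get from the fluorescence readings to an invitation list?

Assume each background-subtracted curve follows S = Pc/(K + c), where c is plasma concentration, P the plateau and K the EC50. Shrinking P a hundredfold shrinks every signal a hundredfold but leaves K unchanged. Real plateaus can lie orders of magnitude apart, which is probably why EC50 agrees weakly or not at all with independent antibody measurements.

Integrating S over log c keeps P as a multiplier, and this area does agree well. So subtract the empty-bead signal, calculate each donor's area over the same log-dilution range, and invite the top fifth by area.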